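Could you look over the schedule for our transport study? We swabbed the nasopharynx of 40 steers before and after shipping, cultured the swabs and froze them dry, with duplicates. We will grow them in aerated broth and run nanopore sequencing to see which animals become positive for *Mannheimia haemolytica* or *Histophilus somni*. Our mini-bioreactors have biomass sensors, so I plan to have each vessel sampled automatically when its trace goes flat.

Sampling at the biomass plateau is customary, but the sensor mainly follows the dominant organisms. *M. haemolytica* can finish near 8 hours and the bulk community near 10, while *H. somni* peaks around 14. Your trigger could cut its reads severalfold and make carriers look negative. It is worth pursuing, since it can multiply from swabs in aerated broth despite its reputation for needing CO₂ and supplements.

Start with duplicates of known culture status. Give each 14 mL of brain heart infusion with 1% glucose at 35°C, stirred vigorously under a breathable seal. Pellet 1 mL initially and every two hours from 8 to at least 16, then run species-specific qPCR. Graph positives and negatives separately for each organism, so that uncommon carriers remain visible.

Replace the trigger with the time when both targets are jointly highest and distinct from negatives. Trust those curves over my timings, which have limited support. Use that time for both visits, validate each species' read cutoff on separate swabs, and report detection only, because incubation distorts the original abundances.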